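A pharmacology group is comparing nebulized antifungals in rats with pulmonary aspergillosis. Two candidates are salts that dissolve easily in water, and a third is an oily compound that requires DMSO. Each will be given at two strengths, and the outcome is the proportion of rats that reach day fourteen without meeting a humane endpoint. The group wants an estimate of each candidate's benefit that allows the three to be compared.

Each rat inhales a drug and a vehicle together, so its chance of surviving belongs to that combination. Call this chance S(d, v), for strength d and vehicle v, with d = 0 for an infected sham. The measurable benefit is

B(d, v) = S(d, v) − S(0, v).

The vehicle remains in B after the subtraction. Putting all three candidates in DMSO therefore assumes that B(d, DMSO) equals B(d, water), while providing no way to check. That equality appears to fail for silver antibacterials in mice, where high doses can lose most or all of their benefit and fall behind low doses. The evidence is limited, and antifungals in rats need their own test.

First, measure B(d, water) by giving both salts in sterile water at both strengths. These are their primary results. Second, dissolve the oily compound in DMSO and dilute with water as far as its higher strength allows. Third, measure S(0, v) with a concurrent sham for each vehicle, adding about 1 mM phosphate buffer if nebulizing the blanks requires ions.

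Only the salts can be given both ways, so they must provide the bridge. Add arms receiving them in the DMSO vehicle and calculate

I(d) = B(d, DMSO) − B(d, water).

Because I combines four independent proportions, its variance is the sum of S(1 − S)/n over those arms, where n is the group size. An approximate 95% interval is I ± 1.96 standard errors, although small groups call for a score-based interval. Bridge both strengths, favoring the higher if rats are limited.

Finally, compare the shams and test a dose-by-vehicle term in a survival model. Only a suitably narrow interval around zero supports a common vehicle. If I departs from zero, rank within vehicles and treat the remaining comparisons as being between formulations. If the oily compound protects less at its higher strength, examine airway cell toxicity and consider DMSO-free delivery before abandoning it.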